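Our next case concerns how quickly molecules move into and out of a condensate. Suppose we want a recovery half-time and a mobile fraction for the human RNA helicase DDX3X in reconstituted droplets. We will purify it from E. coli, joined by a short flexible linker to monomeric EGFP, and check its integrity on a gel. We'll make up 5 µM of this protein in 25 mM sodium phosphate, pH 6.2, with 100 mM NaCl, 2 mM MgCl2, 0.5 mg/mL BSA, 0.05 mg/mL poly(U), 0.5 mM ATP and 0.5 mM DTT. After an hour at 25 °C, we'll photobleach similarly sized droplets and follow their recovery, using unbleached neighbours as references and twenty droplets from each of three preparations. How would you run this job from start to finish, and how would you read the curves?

I want DDX3X's behaviour, but every molecule building these droplets carries 27 kDa of EGFP. Monomeric EGFP avoids dimerisation, yet still changes charge, solubility and packing. Because weak interactions set exchange rates and ageing, a severalfold change is plausible. Neighbouring droplets carry the same tag, so referencing cannot cancel it.

Those neighbours also never receive the bleach pulse. At pH 6.2, near EGFP's pKa, reversible darkening could masquerade as recovery. I'd expect a modest contribution, but it would matter if true recovery were small. EGFP's steady dimming at this pH largely cancels.

I would therefore purify untagged DDX3X too, remove nucleic acid from both preparations, and assemble 5 µM total with roughly 2% fusion, comparing against 10% and 100%. I'd use sealed, passivated chambers and keep droplet age close to one hour. After recording a baseline, I'd bleach whole droplets, since internal spots largely report mixing, and follow them to a plateau. Bleaching immobilised EGFP in the same buffer would estimate recovery without exchange.

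I'd subtract background, divide by the reference, and scale prebleach to one and immediate postbleach to zero. The fitted plateau gives the mobile fraction, and the time to half that plateau gives the half-time, reported with droplet radius and variation between preparations. Without a plateau, both remain uncertain. If the two low-label mixtures agree, I'd report those values as the best estimate for DDX3X; the original design measures only droplets of DDX3X–EGFP.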